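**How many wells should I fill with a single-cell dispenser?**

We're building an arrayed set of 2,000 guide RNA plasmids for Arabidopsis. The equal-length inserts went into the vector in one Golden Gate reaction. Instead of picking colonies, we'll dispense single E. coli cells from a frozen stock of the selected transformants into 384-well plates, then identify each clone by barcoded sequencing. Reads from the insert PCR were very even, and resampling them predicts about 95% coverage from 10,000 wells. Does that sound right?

Treat 95% as the optimistic limit. Your dispenser samples transformants just as a picker does, and assembly, transformation and growth may have left them far less even than your inserts. Coverage could fall short by tens of percentage points. There is too little evidence for a standard correction, so check your own stock.

Thaw an aliquot and prepare it exactly as you would for dispensing. Extract plasmids from far more than 10,000 cells and sequence them with minimal PCR. Also check that independent transformants greatly outnumbered your planned wells, and avoid extra outgrowth.

Then dispense and sequence a pilot plate. Let u be the fraction of wells with one readable clone, q the fraction of those that are error-free, and p each guide's frequency in the stock. Coverage from N wells is the mean of 1 − (1 − u·p·q)^N across all 2,000 guides, with undetected guides scored as zero.

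Choose N from that curve and check progress between batches. If it plateaus below your goal, reclone or order the missing guides as a smaller pool. Additional plates would mainly fill with guides you already own.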